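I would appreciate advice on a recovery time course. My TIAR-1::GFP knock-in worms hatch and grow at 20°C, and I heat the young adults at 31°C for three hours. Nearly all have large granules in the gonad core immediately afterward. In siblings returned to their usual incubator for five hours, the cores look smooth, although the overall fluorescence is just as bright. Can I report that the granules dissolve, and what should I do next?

Yes, that reading is sound. Bare cores can mislead when C. elegans have been raised at 24°C, because large granules then rarely appear in the first place. Yours developed at 20°C and plainly made them, so you can keep your culture conditions. Clearance normally takes about four hours, which fits what you see. Continue with an ordinary time course, mounting fresh siblings every hour from the end of heating and including unheated controls. Score coded images, repeat on independent days, and plot the fraction retaining large core granules against recovery time.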